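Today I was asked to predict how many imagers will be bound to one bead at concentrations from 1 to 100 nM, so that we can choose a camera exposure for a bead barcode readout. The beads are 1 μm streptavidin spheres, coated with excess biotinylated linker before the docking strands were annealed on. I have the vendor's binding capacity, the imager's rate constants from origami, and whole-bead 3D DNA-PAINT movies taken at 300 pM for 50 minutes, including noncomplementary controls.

The mean number bound is N × c/(c + K_d), with K_d = k_off/k_on, so any error in the site number N passes straight into my brightness prediction. The vendor's capacity could inflate it a thousandfold. With this coating I should anticipate 100 to 1,000 accessible sites, and even a cautious packing estimate of 10,000 would be too generous. That range rests on a single bead product, so my movies must supply N.

First I'll pick out each bead's cloud with DBSCAN and reject distorted ones. Localizations in adjacent frames become one event if they lie within the mean lateral uncertainty. Then I'll simulate 50-minute movies at 300 pM for many values of N and find which value reproduces each bead's event count, allowing for repeat visits and unvisited sites. With k_on = 10⁶ M⁻¹ s⁻¹, that should be near the count divided by 0.9.

I'll confirm that the controls are much quieter, and that half-length movies and another concentration return the same N. Then the whole distribution goes into the occupancy formula. These are origami-equivalent counts, so I must keep the same on-rate in K_d.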